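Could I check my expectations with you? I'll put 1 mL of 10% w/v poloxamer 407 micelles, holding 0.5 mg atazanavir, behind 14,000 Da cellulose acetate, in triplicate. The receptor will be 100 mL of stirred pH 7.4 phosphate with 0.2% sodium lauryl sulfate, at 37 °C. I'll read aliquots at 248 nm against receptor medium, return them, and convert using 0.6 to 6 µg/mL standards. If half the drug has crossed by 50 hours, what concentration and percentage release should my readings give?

Let's start with the mass balance. Half of 0.5 mg is 250 µg, and that goes into 100 mL. Since you return the aliquots, there is no cumulative sampling correction. Complete release would give about 5 µg/mL, so your standards cover the range you need.

Could anything else cross and be read as drug? Poloxamer 407 averages roughly 12,600 Da, close to your cutoff, so some free chains may get through over 50 hours, and they wouldn't be in your blank. You have 100 mg of polymer, which puts the ceiling at about 1 mg/mL in the receptor, and the real figure should be well below that because micelles are retained and chains that large cross slowly. To matter, it would need appreciable absorbance at 248 nm. But it is a saturated polyether with no aromatic rings or conjugation, so it is essentially transparent there, whereas atazanavir has a phenylpyridine chromophore. Leaked polymer won't meaningfully shift the reading.

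The phosphate and lauryl sulfate are already accounted for by reading against receptor medium, and the surfactant helps keep the released drug dissolved.

So at 50 hours your readings should give about 2.5 µg/mL, comfortably within the calibration range. That corresponds to 0.25 mg in the receptor, or 50% release.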